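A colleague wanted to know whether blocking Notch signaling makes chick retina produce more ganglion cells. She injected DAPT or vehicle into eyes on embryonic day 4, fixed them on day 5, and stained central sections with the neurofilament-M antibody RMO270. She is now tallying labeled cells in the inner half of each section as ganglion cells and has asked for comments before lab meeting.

Restain spare sections for Islet1 (start at 1:50), Prox1 (1:5,000) and DAPI, and count Islet1-positive, Prox1-negative nuclei through the full retinal thickness in thin confocal planes. Prox1 removes the few horizontal cells that express Islet1.

The present tally cannot answer her question, because precursors of every retinal neuronal class transiently make neurofilament-M. If DAPT simply produces more neurons, her count will rise without any preference for ganglion cell fate. Keeping to the inner half does not help, since amacrine and horizontal precursors also migrate there. She should describe that tally as mixed neuronal precursors and young neurons.

Notch inhibition can hasten differentiation, so even on day 5 she should exclude cells expressing choline acetyltransferase or cross-check with Brn3a. Early cholinergic amacrine cells are also Islet1-positive and Prox1-negative, but they lack Brn3a.

Both groups need matching Hamburger–Hamilton stages, a fixed distance from the optic nerve head, and a check that Islet1 does not overlap with AP2α. The resulting counts are estimates based on marker colocalization, usable through about day 6.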